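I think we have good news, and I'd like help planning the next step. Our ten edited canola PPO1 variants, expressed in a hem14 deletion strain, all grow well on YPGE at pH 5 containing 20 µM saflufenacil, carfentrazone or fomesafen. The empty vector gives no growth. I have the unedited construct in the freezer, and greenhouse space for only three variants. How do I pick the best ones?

Thaw the unedited construct before choosing anything. If it also grows on those plates, you have no evidence of tolerance yet. The empty vector shows only that the cells need PPO.

I suspect it will grow, because effective plate concentrations can be hundreds of times those that inhibit the isolated enzyme. Also, pH 5 leaves roughly fivefold less saflufenacil uncharged than pH 3 does, which probably limits uptake, while carfentrazone performs better nearer neutrality.

First, try the unedited strain on 250, 500 and 1,000 µM saflufenacil and on 50, 100 and 200 µM carfentrazone, each at pH 3 and pH 6. These ranges have limited support, so extend them if necessary. Acidify the autoclaved agar once it has cooled, and watch for crystals.

Next, fix a separate pH and dose for each herbicide at which that strain barely grows. Retest all ten variants there with four independent cultures apiece, and advance those retaining the most growth relative to plates with matching pH and DMSO.

Fomesafen can kill plants yet spare yeast at both pH values. Unless it suppresses your unedited strain, leave that question for the greenhouse.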